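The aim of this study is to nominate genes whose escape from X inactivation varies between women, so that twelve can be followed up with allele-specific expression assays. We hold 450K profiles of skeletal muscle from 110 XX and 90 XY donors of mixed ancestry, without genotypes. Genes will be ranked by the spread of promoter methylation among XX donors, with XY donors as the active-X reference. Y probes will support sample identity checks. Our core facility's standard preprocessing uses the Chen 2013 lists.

The ranking depends on removing X probes affected by common variants, since these can vary between donors and imitate variable escape. Standard preprocessing will not achieve this. Chen's cross-reactive list extends to both sex chromosomes, but the polymorphic list flags nothing on either, however much it removes elsewhere. We will keep the facility's autosomal filters and prepare X and Y as follows.

First, before any ranking, we will map each exclusion list to the manifest and record its unique probes by chromosome. No X loss will be extrapolated from an overall rate. A polymorphic list without X entries will be rejected as lacking coverage, whereas zero to nine Y entries will be acceptable.

Second, we will apply a recent annotation with confirmed X coverage, excluding probes with a variant above 1% minor allele frequency in the last five bases or at the extension site. We anticipate on the order of 150–180 X exclusions. Because no list identifies every affected probe, we will also examine fluorescence intensities at shortlisted promoters, particularly in donors of underrepresented ancestry.

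Third, cross-reactive probes will be audited and removed as a separate step, with about 800–1,300 expected on X and 115–175 on Y.

Fourth, Y detection and variability will be evaluated in XY donors alone, as background from XX donors would fail most Y probes. X detection and bead counts will use all donors.

Fifth, we will exclude repetitive elements and cancer-testis gene promoters. The latter are usually methylated irrespective of inactivation. Candidates in the X-transposed region will have their alignment specificity checked.

Finally, assays will be ordered only after we have reviewed a table of losses per step and chromosome and explained any surprising zero or almost complete loss. The report will give reference versions, thresholds and numbers removed. Any result based on standard preprocessing alone will be labelled as unfiltered for X polymorphisms.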